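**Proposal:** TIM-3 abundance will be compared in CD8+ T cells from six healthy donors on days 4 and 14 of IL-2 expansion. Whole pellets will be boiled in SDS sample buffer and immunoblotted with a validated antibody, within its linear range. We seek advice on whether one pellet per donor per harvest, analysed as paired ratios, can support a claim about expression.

**Review:** Replication helps only if the probe has equal access to its target in both groups, because an obstructed reagent gives a low answer every time. Active jasmonate sprayed on sterile plants can repeatedly appear ineffective, possibly because it is shut out of the buds. With TIM-3, antibody applied to intact cells misses the large internal reserve of late effectors, and can show a decline when the total has increased.

That error requires an intact membrane, and boiling in SDS leaves none. Surface and internal protein will run in the same lane and meet the antibody together.

The sampling can stand. Run each donor's two lysates on one gel, normalize to total protein loading, and analyse the six log-transformed late-to-early ratios, with donor as the unit of replication.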